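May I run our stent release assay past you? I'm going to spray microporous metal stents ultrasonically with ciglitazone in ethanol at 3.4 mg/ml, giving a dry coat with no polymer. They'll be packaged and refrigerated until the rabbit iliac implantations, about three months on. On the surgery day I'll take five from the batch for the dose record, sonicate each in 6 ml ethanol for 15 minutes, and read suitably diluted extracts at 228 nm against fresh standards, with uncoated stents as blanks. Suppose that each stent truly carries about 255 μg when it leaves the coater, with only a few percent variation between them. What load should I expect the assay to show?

The assay reports what is on the stent on surgery day, so the first thing I'd consider is whether a coat with no polymer could lose much in three months. The drug would have to evaporate, react or fall off. Ciglitazone is a solid of about 333 g/mol with negligible volatility, so it won't evaporate. It has no especially fragile groups, and hydrolysis or oxidation should be very slow in a dry, packaged, refrigerated film. Those are much the same conditions in which you'd keep the powder itself. Flaking needs rubbing or flexing, which a stent resting in its package hardly experiences, and the micropores help to hold the coat. A polymer would mainly control release once the stent is wet. I see no reason to expect a meaningful storage loss.

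Next comes recovery. You deposited the drug from ethanol at 3.4 mg/ml, and 255 μg in 6 ml is only 42.5 μg/ml, eighty times more dilute. Solubility is nowhere near limiting, there is no matrix to trap the drug, and 15 minutes of sonication should clear the shallow pores.

The reading should be straightforward too. Ethanol is transparent enough at 228 nm, there is no polymer to add absorbance, and the uncoated stents account for any background from the metal. Fresh standards and dilution into their linear range let you convert directly, multiplying the measured concentration by the dilution factor and by 6 ml.

With a few percent variation between stents and a little pipetting error, individual values should fall roughly between 240 and 270 μg, and the mean of five will be tighter than that. You should expect the assay to show about 255 μg per stent, essentially the load that left the coater.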